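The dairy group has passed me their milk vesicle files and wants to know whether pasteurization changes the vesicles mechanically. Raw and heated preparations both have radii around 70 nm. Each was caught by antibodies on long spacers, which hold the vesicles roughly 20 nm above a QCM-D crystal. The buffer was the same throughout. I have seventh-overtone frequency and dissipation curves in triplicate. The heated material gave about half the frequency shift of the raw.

That twofold difference in binding needs dealing with first. With vesicles suspended on spacers, the frequency shift is proportional to the number caught, but dissipation rises only as about the 0.85 power of that number. Dividing one by the other would make the heated vesicles seem roughly 10% more dissipative just for being sparser. Extending the ratio to zero would not rescue me, because it varies as |Δf|^−0.15 and never levels off within measurable coverage.

I will describe each run as ΔD = a|Δf|^0.85 and compare a. After resetting both baselines immediately before capture, I will bin the rising portion, leaving out the noisy start. Averaging ln ΔD − 0.85 ln |Δf| across bins then gives ln a.

Milk vesicles are heterogeneous, so I should also fit the log-log slopes freely. If raw and heated disagree, their prefactors cannot be compared, and I will read off ΔD at equal |Δf|. If they agree, I want ΔD/|Δf|^0.85 to be flat and a to survive restriction to their overlapping range. The group will get a for each replicate, with exponent, units and range.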